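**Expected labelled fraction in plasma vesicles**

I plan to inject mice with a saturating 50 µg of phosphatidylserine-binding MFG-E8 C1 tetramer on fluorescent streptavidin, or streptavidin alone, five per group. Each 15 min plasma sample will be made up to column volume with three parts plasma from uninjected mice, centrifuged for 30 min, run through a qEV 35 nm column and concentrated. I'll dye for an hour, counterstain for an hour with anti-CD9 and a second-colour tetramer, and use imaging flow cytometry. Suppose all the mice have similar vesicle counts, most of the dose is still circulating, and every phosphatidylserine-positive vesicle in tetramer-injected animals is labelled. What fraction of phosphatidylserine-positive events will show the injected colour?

Mixing one part labelled plasma with three parts unlabelled plasma suggests 25%, but that requires labelling to stop when the blood is drawn.

Here, free tetramer comes along with the sample. Most of 50 µg in roughly 1–1.5 mL of mouse plasma gives around 30–40 µg/mL, or about 10 µg/mL after dilution. That is tens of nanomolar, probably still a large excess for a high-avidity probe. It has at least the 30 min spin to bind the added vesicles before the column removes it. The later counterstain will mark these vesicles without undoing much of that binding, and the streptavidin-only group cannot reveal the problem because it does not bind phosphatidylserine.

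Expect well above 25%, probably close to 100%, of phosphatidylserine-positive events to show the injected colour, against background in controls. About three quarters of those vesicles will never have been in an injected mouse. Make up the volume with buffer instead, and use a separately marked vesicle spike at collection to measure labelling in the tube.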